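When you merge things that respond differently, a strong effect in one of them comes out looking weak. The unresponsive parts water it down, and the contrary parts eat into it.

Take a plant given a virus resistance gene. It may carry far less virus and stay much greener, yet its leaves still curl. Grade it on a single severity scale and the curling sets the grade, hiding most of the benefit.

Or take people pressing keys in a practised order. Change the order and they slow down, but they start adjusting within a few repetitions. An average over the whole test probably understates the first disruption. Both fields do better by looking at the pieces.

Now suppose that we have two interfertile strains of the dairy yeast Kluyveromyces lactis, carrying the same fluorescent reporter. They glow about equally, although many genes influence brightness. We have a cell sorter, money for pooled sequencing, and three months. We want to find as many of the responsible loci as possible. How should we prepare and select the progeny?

Ask what gets merged here. Neighbouring alleles are inherited together, so the sorter grades a chromosome segment much as the scale grades a whole plant. If one allele raises brightness and its neighbour lowers it, we may lose both. In theory, an equal and opposite pair with 5% recombination shows 10% of its effect after one meiosis, and nearly 20% after three. Notice that a finer analysis can't do this for us. The cells have to separate the pieces.

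In baker's yeast, intercrossing first can uncover more loci, besides locating them better, probably because such pairs are common. Labs have had mixed results, and ours is another species, so we should compare against a one-meiosis population, counting replicated peaks at the same false discovery rate. Sporulate the hybrid, then randomly mate and sporulate twice more, in large, unselected populations. Only then sort the 5% tails. Extra sorts mostly strengthen existing signals, so if the calendar slips, cut those and keep the meioses.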